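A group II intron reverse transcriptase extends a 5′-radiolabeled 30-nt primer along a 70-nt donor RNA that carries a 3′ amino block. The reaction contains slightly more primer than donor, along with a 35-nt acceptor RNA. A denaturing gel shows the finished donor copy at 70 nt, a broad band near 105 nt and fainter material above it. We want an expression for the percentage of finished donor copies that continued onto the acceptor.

Sequence the longer bands, and weight each by its acceptor-containing share. The reason lies in how a cDNA reaches about 105 nt. It may copy donor and then acceptor (70 + 35). It may jump into the middle of another donor, since the block prevents neither internal nor end entry. Free primer may also start directly at a donor's end (30 + 70).

Every molecule carries one label, so a region's intensity, I, sums all these routes without length correction. Excise each longer region and amplify it without requiring acceptor sequence. Let c be the fraction of reads beginning with a properly primed, complete donor copy, and a the fraction of all reads where that copy continues into acceptor.

The region then contributes I × c finished copies and I × a acceptor switches. Adding U, the finished but unswitched signal including non-templated additions, gives:

Percent switched = 100 × Σ(I × a) / [U + Σ(I × c)].

Counting by length assumes a = c = 1 and gives an upper bound. The weighting is unvalidated and sensitive to amplification bias, so check for rough agreement between the inferred donor-derived signal and a no-acceptor lane.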